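An evolutionary biochemist might assume that a mutation's date is secure when several reconstructions of an ancient protein agree. But sparse sampling can merge separate, later changes into one early event, and every reconstruction from those sequences carries that bias. Repeating an inference cannot test what all its versions take for granted.

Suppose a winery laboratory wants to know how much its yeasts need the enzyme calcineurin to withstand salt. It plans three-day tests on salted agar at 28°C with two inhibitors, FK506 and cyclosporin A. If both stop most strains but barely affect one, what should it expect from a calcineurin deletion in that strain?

The two drugs, like the reconstructions, start from one assumption: that enough inhibitor becomes active inside the cell. They use different binding proteins, yet both could fall short in one strain and make the enzyme look dispensable. This probably happens in a tolerant strain of the fungus Cryptococcus gattii, although the reason is unsettled. In wine yeast it is only a suspicion.

The laboratory should be prepared for deletion to do more harm than either drug. It should compare two independent mutants with their treated parent, with and without salt. Worse mutant growth would suggest incomplete inhibition. Triplicate shaken cultures should follow, because in Cryptococcus a mutant's residual advantage on agar can disappear in liquid.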